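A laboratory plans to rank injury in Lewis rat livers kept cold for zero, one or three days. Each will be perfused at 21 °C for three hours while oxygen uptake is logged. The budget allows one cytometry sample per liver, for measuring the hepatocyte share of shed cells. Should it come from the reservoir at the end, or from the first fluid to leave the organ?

The choice is between a sample that sums a process and one that catches its beginning. They can be trusted to agree only when all the groups release their material on a similar schedule. If damage itself alters when cells emerge, or whether the first ones emerge whole, the beginning may misrepresent the sum.

Here the first fluid is attractive because it ought to contain everything loosened in storage. Yet its hepatocyte share is roughly eightfold lower after three days than after one. Destruction during storage and delayed detachment are both plausible, and both unproven. A laboratory relying on this fraction would take its worst livers for mildly injured ones.

The reservoir is the right choice, because severely injured livers deliver their intact hepatocytes as perfusion goes on. Divert the first 100 ml, recirculate about 400 ml for the three hours, and draw the mixed perfusate before any fresh flush. Concentrate the cells at 200 g and stain within an hour. Count ASGR1-positive cells lacking CD45 and SE1, and express them as a percentage of all whole nucleated cells. Give absolute numbers as well, since total cell release shrinks with injury, and use the result to rank groups only.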